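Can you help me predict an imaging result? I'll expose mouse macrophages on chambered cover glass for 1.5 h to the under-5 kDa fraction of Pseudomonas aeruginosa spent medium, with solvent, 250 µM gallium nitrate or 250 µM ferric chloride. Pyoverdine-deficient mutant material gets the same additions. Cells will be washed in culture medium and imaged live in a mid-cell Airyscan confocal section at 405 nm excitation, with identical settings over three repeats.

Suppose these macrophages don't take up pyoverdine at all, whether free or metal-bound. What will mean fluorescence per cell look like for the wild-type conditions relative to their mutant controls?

At 405 nm, the signal from a macrophage consists of its own autofluorescence plus any pyoverdine within the measured region. Gallium-bound pyoverdine is brightly fluorescent, the free form is also fluorescent, and the ferric complex is strongly quenched. These differences can appear in the cell measurement only if pyoverdine remains there, and the premise excludes all uptake, including pinocytosis.

One possible remaining source is pyoverdine attached to the cell surface. To raise the mean appreciably, enough would have to survive washing to rival autofluorescence across the whole cell section. Pyoverdine is small and hydrophilic, and macrophages lack its bacterial receptor, so washing should remove nearly all of it. A mid-cell confocal section also rejects most light from the glass and from the upper and lower membranes. Any residue would form a thin rim, readily distinguished from interior signal and contributing little to the mean.

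The other question is whether autofluorescence really cancels between each pair. Wild-type material chelates some of the added metal, and without added metal it could withhold iron or stress the cells, so the paired cells do not experience identical conditions. However, a substantial change in cellular fluorophores would be needed within 1.5 h. NAD(P)H is only weakly excited at 405 nm, and modest metabolic changes should produce small shifts unless the cells are visibly damaged. Matching the additions and imaging settings accounts for most other background effects.

Mean fluorescence per cell should therefore be approximately the same for each wild-type condition and its mutant control, giving ratios near one with solvent, gallium and iron alike. All six groups should lie near the autofluorescence level. The gallium-treated wild-type medium may be very bright before washing, but the washed cells should not reproduce that brightness.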